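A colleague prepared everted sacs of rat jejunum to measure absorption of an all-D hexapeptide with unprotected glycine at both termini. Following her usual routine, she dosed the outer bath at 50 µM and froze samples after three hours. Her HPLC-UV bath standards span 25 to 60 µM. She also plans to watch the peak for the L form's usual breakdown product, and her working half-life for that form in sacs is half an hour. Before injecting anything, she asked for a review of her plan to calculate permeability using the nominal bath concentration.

The assumption that most needs changing is that the bath stayed at 50 µM. Eversion puts the brush border directly against the dosing solution. Because glycine is achiral, making the peptide all-D left its terminal residues unchanged, and adjacent D-residues cannot be trusted to shield them. Using the nominal dose could overstate exposure and understate permeability. She should revise the work as follows.

1. Start from twice the L half-life, or 60 minutes. The surviving fraction is 2^(−t/half-life), with t counted from dosing, so about an eighth, or 6 µM, would remain at three hours.

2. Repeat the calculation with 30 and 120 minutes as a margin. This gives roughly 0.8 to 18 µM, all below her lowest standard.

3. Extend the standards down to 0.5 µM and check detection after quench dilution. If UV cannot reach that level, use LC-MS.

4. Look for products missing the first glycine, the last glycine and both. The preferred cleavage can shift after D-substitution, so absence of the familiar peak would not show stability. Confirm that none coelutes with the parent.

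5. Incubate fresh sacs and sample at 0, 20, 40, 60, 90 and 120 minutes. Fit ln(concentration) against time, take −0.693/slope as the half-life, and inspect for curvature before extrapolating. Fragments should rise as the parent falls, since uptake and adsorption also remove peptide.

6. Base permeability on the measured, time-averaged bath concentration of intact peptide over the same interval as the transport measurement.

The fresh sacs are needed because the twofold estimate rests on little evidence, and findings elsewhere are mixed. Tissue condition and mucosal area per bath volume also affect the rate, so her own value should replace the estimate as soon as she has it.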